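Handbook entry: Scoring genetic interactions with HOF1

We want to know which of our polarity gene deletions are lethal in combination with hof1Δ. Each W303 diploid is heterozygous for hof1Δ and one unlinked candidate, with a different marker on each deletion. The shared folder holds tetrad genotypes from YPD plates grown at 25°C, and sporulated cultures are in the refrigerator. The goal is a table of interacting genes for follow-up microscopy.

1. Count the hof1Δ single mutants first. In W303 they die on YPD even at 25°C, so missing doubles on these plates cannot establish an interaction.
2. Dissect again on fully supplemented, nonselective synthetic glucose plates at 25°C, because most hof1Δ spores grow there.
3. Patch and genotype on synthetic medium at 25°C too, since rich medium also harms established mutants.
4. Compare the four genotypes, which should be about equally frequent. List a lethal interaction under these conditions only when both singles are recovered well and doubles are consistently absent.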